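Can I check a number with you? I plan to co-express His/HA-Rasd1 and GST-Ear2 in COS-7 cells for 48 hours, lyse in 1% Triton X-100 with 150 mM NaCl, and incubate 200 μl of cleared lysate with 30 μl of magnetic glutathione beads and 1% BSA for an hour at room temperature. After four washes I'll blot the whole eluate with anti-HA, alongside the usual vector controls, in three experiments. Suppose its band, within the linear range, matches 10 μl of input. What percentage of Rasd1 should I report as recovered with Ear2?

Let me follow the volumes. The beads see 200 μl of cleared lysate, so the Rasd1 in that volume is your 100%. The input lane contains 10 μl of the same lysate, which is one twentieth of it. You load the whole eluate, so there is no further fraction to correct for, and the bead and BSA volumes don't enter the calculation because they add no Rasd1. Both bands are the same tagged protein detected with the same antibody in the linear range, so equal signals on one blot mean about equal amounts. That gives 10 divided by 200, or 5%.

The thing I'd weigh is whether that Rasd1 came down with Ear2 or just stuck to the beads or GST. For sticking to explain it, a sizeable share of that band would have to survive four washes without Ear2 present. Detergent, physiological salt and 1% BSA all work against that, and your GST vector control measures it directly. With the faint or empty control lane I'd expect, the number stands.

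Some complex may dissociate during washing, and some GST-Ear2 may escape capture, but you are asking how much was recovered, and those losses are already part of that quantity. They would only matter if you presented it as the fraction bound inside the cells. A few percent is a perfectly reasonable yield for this kind of pull-down.

I'd calculate the value separately for each of the three experiments, each against its own input lane, and give the mean and spread with the vector control alongside. For the result you describe, report that about 5% of the input Rasd1 was recovered with GST-Ear2.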